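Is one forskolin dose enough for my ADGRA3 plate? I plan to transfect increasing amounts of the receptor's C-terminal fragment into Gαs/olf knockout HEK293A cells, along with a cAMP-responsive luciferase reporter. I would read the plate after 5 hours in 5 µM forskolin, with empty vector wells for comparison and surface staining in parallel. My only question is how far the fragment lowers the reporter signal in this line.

Your cells lack Gαs/olf, and that makes one dose enough.

A single forskolin concentration misleads when a receptor pushes adenylyl cyclase, the enzyme that makes cAMP, in both directions. In ordinary HEK293T cells at 5 µM, this fragment barely moves the reporter because stimulation through the G protein Gs offsets inhibition through Gi/o. There you would need several forskolin levels, with and without pertussis toxin S1 to uncouple Gi/o, before judging it inactive. That offset requires Gs, which your line doesn't have. In Gs knockout HEK293A cells, the fragment gives modest inhibition at 5 µM.

Run the experiment in the usual way.

1. Transfect a fixed amount of reporter with your fragment series. For a 96-well plate, use 30 ng reporter and 0–100 ng fragment plasmid, adding empty vector so that every well receives the same total DNA.

2. Put replicate empty vector wells on the same plate, using the same knockout cells. This matters most, because the knockout shrinks the forskolin response of HEK293A roughly tenfold. A baseline borrowed from parental cells would make that loss look like powerful inhibition by the fragment.

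3. Give the wells 5 µM forskolin for 5 hours, then read luminescence with settings suited to a fairly dim signal.

4. Divide each reading by the mean of the empty vector wells. Percent inhibition is 100 × (1 − that ratio).

5. Do the surface staining you planned, so that you can relate the response to the amount of fragment reaching the membrane.

6. Repeat with independent transfections as you normally would, and plot inhibition against DNA amount with its uncertainty.

Go ahead at 5 µM alone, and report the curve as the fragment's inhibition of the reporter in Gαs/olf knockout HEK293A cells.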